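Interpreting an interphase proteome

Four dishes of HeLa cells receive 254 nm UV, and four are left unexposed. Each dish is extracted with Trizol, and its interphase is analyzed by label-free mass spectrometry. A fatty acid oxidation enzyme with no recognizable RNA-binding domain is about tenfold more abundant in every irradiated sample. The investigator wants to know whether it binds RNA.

So far, the enzyme is only a UV-enriched candidate. Crosslinked complexes bring extra free protein into the interphase, so a separately extracted control understates background in every replicate.

Label the cells by SILAC, irradiate one population, and mix equal amounts before adding Trizol. Free protein from both is then recovered equally. With irradiated intensity CL and unirradiated intensity nCL, the bound fraction of recovered enzyme is (CL − nCL)/(CL + nCL).

Before any proteolysis, immunoblot equal aliquots with and without RNase. Claim binding only if RNase strengthens the normal-mass band by removing RNA that slowed the protein. Otherwise, binding remains unproven.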